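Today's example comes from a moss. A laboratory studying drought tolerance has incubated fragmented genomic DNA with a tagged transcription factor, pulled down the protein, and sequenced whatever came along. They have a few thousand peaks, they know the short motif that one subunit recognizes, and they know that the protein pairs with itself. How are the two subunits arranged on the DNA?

You might search for the motif twice over. But crowd two subunits together and one may read different bases, hiding even the commonest dimer site from that search. Before declaring tight arrangements absent, learn whole-site matrices from SELEX with full-length protein and long random inserts, leaving both halves unconstrained. Check their enrichment in real over shuffled peaks. Then change the informative bases of any unfamiliar half and rescan: matches should fall sharply if that half matters. The evidence comes from a few plant MYBs, so this protein needs its own test.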